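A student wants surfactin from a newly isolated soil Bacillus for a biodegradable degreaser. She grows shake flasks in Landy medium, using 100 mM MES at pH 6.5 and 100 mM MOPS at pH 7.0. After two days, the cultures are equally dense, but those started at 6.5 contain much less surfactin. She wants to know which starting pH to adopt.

Choosing 7.0 now could blame pH for a loss caused by MES.

1. Why is the comparison misleading? At 100 mM, MES can reduce B. subtilis lipopeptide production severalfold, and normal growth does not exclude this.

2. What should she change? She should use 100 mM MOPS throughout, accepting slightly more drift. Because surfactin can accumulate late, she should measure titer and pH every 12 hours for at least 72 hours.

3. Must her isolate be sensitive? No, evidence across strains is lacking. Comparing both buffers at pH 6.5 would check.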